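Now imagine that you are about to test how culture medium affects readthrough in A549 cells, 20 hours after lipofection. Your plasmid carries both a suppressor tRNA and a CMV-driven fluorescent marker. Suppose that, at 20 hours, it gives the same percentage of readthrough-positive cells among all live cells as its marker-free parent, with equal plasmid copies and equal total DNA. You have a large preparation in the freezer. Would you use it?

Yes, you would. Let's go through why that answer is safe.

The trouble with such constructs arises when a Pol II marker sits close to a suppressor tRNA gene in lipofected A549 cells. During the first day, far fewer cells show readthrough. And with CMV, it is well hidden at 20 hours, because you see the expected number of marker-positive cells and the surviving signal in each responder looks about right. Had I offered you only those observations, you should have asked for more.

But look at what I gave you. The denominator is every live cell. The reference is the same plasmid without the marker. Copies and total DNA are equal, and the time is your own endpoint. A loss of responders would have appeared in precisely that comparison. A shortfall would have sent you to try the marker on another plasmid and measure again, but here the percentages agree.

So thaw your preparation and get on with the medium experiment.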